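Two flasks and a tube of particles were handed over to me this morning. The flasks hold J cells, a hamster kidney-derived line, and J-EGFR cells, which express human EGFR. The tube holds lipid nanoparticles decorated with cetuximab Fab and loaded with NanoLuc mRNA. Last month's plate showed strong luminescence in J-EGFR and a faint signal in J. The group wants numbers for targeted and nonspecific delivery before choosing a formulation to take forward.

Above all, I need to block the receptor with free cetuximab in both lines, including plain J cells. It is easy to assume that J cells are EGFR-negative because cetuximab ignores mouse EGFR. However, they can stain with an anti-human EGFR antibody and admit EGFR-targeted material, probably through the hamster receptor.

I should allow for something on the order of 1% of the J-EGFR signal arriving that way. Subtracting it would scarcely alter targeted delivery, but calling it nonspecific could inflate that estimate by as much as tenfold or more. Here is my plan.

1. I will set up replicate wells of each line for vehicle, nanoparticles, and nanoparticles plus cetuximab.
2. Cetuximab will go on one hour before dosing and remain throughout. I will begin around 80 µg/mL and titrate until more antibody gives no more inhibition.
3. I will read luminescence, since counting positive cells could miss so small an effect. I will normalize to protein and subtract the matching vehicle blank.
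4. For each line, I will take unblocked U and blocked B, then compute U − B for receptor-dependent delivery and (U − B)/U for its fraction. Blocked J-EGFR supplies the background for J-EGFR.
5. I will check whether U − B is reproducibly positive in J cells, which would point toward hamster EGFR. J-EGFR minus J tells me only what the human receptor adds.
6. I will verify that an isotype antibody fails to inhibit and that B approaches the signal from particles with an irrelevant Fab. I will also stain J cells, preferably with cetuximab.

The case for hamster EGFR rests on one lineage and a different kind of delivery agent, without genetic proof. Our nanoparticles may have more nonspecific uptake, so I must measure their blockable share myself. Unless a knockdown or knockout confirms the route, my report will keep the word "probably."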